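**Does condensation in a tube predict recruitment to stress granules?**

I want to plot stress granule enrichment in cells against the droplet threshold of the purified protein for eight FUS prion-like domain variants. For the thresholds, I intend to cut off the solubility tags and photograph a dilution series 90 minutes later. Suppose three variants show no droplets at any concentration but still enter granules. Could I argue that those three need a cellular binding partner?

**Best answer**

Those photographs would not support that argument. After cleavage, the purified FUS prion-like domain can look clear for some 10 hours and still have droplets by hour 12. Your three variants might condense perfectly well alone, just later than you looked. Early scoring could inflate the other five thresholds too, which would distort the whole correlation. Finding monomers by light scattering would not rescue the claim, as freshly cleaved domain runs as a monomer even when loaded at a concentration that goes on to condense.

Get the threshold axis right first. Take each series up to roughly 300 µM for the weaker variants, add 1 µM protease, and seal the chambers straight away so evaporation cannot concentrate them. Verify cutting in a spare aliquot at about half an hour. Keep everything at 20°C and photograph all eight variants 12 hours after the enzyme goes in.

Then plot granule enrichment against "apparent threshold at 12 hours," showing any variant that is still clear as having a 12-hour threshold above your highest tested concentration.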